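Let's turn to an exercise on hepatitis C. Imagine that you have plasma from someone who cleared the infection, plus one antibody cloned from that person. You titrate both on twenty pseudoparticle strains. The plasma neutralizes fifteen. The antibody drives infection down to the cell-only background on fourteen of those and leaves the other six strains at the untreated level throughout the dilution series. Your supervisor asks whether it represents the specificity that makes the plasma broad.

Before choosing a summary number, ask how high the inhibition goes. Certain antibodies leave most of a virus population infectious even at saturation. Their curves might stop at thirty or forty percent, so they have no IC50 and look falsely narrow. Faced with several curves like that, you would score the panel at twenty percent absolute inhibition, after checking that threshold with control antibodies.

Now, what were you told? Wherever this antibody acts, infection falls to background. Elsewhere, nothing happens. There is no partial activity for a fifty percent cutoff to miss, so you use the ordinary IC50.

Fit the fourteen responding curves and read off their IC50s. Give the six resistant strains a tied rank at the weak end, and calculate Spearman's correlation against plasma ID50. The overlap is already encouraging, and a strongly negative coefficient would strengthen the case. Then ask whether known epitope variants that resist the antibody also lose sensitivity to the plasma. If they do, you can tell your supervisor that the evidence supports a shared specificity.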